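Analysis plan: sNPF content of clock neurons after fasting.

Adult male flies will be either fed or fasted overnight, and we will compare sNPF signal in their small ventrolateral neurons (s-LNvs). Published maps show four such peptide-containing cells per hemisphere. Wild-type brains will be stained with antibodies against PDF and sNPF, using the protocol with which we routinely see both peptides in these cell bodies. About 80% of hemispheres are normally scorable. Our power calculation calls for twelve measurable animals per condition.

The standard way to forecast cell numbers is to read them from the peptide map, and its weakness is that a genetic driver may not follow that map. With sNPF-GAL4, detectable s-LNvs can be about zero in females and below 0.5 per hemisphere in males, even when a strong GFP reporter is antibody-stained. Here, however, the signal comes from staining the peptide itself in wild-type flies, with a protocol that already shows these cells. No driver stands between the map and our measurement, so we will plan on four cells per hemisphere.

1. We will dissect fifteen males per condition, leaving three spare for brains that are lost or unscorable on both sides. The expected yield is 15 × 2 × 4 × 0.8, or about 96 cells per condition.

2. Both groups will be collected at the same time of day and stained in parallel with the same antibody mixtures. Slides will be coded before imaging.

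3. Confocal settings will be held constant and chosen to avoid saturation. A hemisphere will be excluded only if damage or mounting obscures the cluster.

4. We will recognize s-LNvs by PDF staining, position and small soma size. Outlines will be drawn in the PDF channel so that a cell with little sNPF is still included.

5. Mean sNPF intensity will be measured inside each outline, and nearby background will be subtracted. Values will be averaged within each fly, because cells from one animal are not independent replicates.

6. Fed and fasted animal means will be compared by Welch's t-test, with the difference and its 95% confidence interval as the main result.

7. The report will list animals, hemispheres, measured cells and exclusions for each condition.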